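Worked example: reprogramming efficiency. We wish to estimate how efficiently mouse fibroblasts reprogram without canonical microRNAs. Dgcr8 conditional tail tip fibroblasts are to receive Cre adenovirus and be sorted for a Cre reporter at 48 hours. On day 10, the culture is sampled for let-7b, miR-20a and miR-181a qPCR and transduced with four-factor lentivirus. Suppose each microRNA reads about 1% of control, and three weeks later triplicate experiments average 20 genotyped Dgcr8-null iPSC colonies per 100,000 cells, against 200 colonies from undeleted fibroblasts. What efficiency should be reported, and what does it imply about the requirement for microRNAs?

I get 0.02% from 20 colonies per 100,000 cells, against 0.2% for the controls. Before interpreting that, I wonder whether the residual 1% microRNA signal could hide a few well-supplied cells that produce all the colonies.

If that signal were concentrated in cells with normal microRNA levels, I would have about 1,000 such cells per 100,000. At the control efficiency they would yield about two colonies, so they would need to reprogram ten times better than normal to explain twenty. Cells that escaped deletion are also excluded by the colony genotyping. If the residue is instead spread thinly among deleted cells, it should exert little repression and cannot be replenished. Reprogramming then takes many divisions, and roughly ten would dilute it another thousandfold, even without decay. I cannot exclude a trace contribution at the very start, but inherited microRNA is an unlikely explanation for these colonies.

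I would report an efficiency of 0.02% of input cells, one tenth of the control value. Canonical, DGCR8-dependent microRNAs substantially improve colony yield, possibly in part through proliferation and survival, but are not strictly required for four-factor reprogramming of these fibroblasts.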